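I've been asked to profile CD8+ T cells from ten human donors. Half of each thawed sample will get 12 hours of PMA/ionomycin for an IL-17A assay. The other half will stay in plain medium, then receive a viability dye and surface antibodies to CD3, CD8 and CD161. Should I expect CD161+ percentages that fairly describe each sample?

Thawing leaves dead cells that bind antibody indiscriminately, but the dye lets me exclude those.

I pause longer over finding a harsh treatment and a marker-based count in one plan. When a treatment suppresses the label used to recognise cells, the affected cells go uncounted. PMA/ionomycin does this to surface CD161, apparently by driving it inside, so a surface stain of stimulated cells reads low.

For that to happen, though, the cells being counted must have met the stimulus. Mine won't have. The stimulated half supplies only the IL-17A figure, and every CD161 value comes from resting cells, for which surface staining is appropriate.

So I expect fair percentages. I'll apply the dye, stain all three surface markers as usual, and report CD161+ cells as a fraction of live CD8+ T cells.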